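To clear leftover primers from copied DNA, molecular biologists add an enzyme that destroys single strands. But if the copying enzyme Dpo4 is still present, it works through the digestion, extending paired primers into double strands that escape removal.

Clinical chemists see the metabolite NAD+ increase in water extracts of dried blood, even in the freezer, probably because surviving enzymes make more. In both cases, a step meant for housekeeping gives an active ingredient time to alter the sample.

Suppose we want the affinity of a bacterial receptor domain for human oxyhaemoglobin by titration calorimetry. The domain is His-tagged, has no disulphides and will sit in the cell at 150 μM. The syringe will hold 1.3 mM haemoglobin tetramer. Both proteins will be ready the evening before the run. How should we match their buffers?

Buffer matching is housekeeping too, and here the active ingredient is the sample itself. Oxyhaemoglobin slowly generates superoxide and peroxide, which probably damage binding surfaces. Above about 1 mM tetramer, overnight dialysis in plain buffer can abolish binding even at 4 °C, making a real receptor look inert.

A stray polymerase can be removed, but the haemoglobin has to stay, so protect it. Dialyse both proteins overnight at 4 °C against phosphate-buffered saline containing fresh 1 mM β-mercaptoethanol, or 70 μL per litre. Keep the dialysate for dilutions and a haemoglobin-into-buffer blank. Alternatively, gel-filter both proteins on the day and promptly titrate 600–800 μM receptor into 20–40 μM haemoglobin.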